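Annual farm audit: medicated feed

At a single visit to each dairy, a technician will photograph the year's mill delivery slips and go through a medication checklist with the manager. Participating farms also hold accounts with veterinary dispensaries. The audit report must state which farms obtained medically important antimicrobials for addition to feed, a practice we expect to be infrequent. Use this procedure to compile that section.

Delivery slips are generated when a mill ships feed, so a premix collected from a veterinarian produces none. In Québec dairies, one-off interviews are known to miss such buyers too, for unknown reasons. A checklist that matches the slips therefore needs an outside check.

1. Ask every attending practice for premix sales and prescriptions, including handwritten and older, unexpired ones. This is the step that finds additional farms.
2. Pair each prescription with a slip, a dispensary sale or no purchase, because prescribing does not always lead to buying. Log unfilled prescriptions apart.
3. Pair slips with prescriptions and retain unmatched slips, because feed occasionally arrives without a valid one.
4. Review each farm for medically important drugs only, since ionophores mask the differences between sources.
5. Record a farm as positive if any source shows a purchase or reported use, since no source is complete.

If new buyers appear, include them and request dispensary records at future audits. If complete records show none, keep the list. Where records are unavailable, mark the total as a minimum.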